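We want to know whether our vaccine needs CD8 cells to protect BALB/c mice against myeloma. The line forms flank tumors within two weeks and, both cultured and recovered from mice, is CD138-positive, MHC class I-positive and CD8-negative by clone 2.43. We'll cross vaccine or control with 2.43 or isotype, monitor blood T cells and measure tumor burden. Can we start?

You are assigning a role to one cell type by attacking a molecule, which misleads whenever another relevant population shares it. Worm researchers meet this when a supposedly neuronal promoter becomes active in the aging gut, so that neurons may get credit for intestinal effects. Similarly, anti-CD4 can restrain MOPC315 myeloma, probably because that tumor bears CD4, and so conceal lost protection.

For that to happen, the tumor must display the target. Yours is negative with the very clone you will inject, including after growth in mice, so ordinary depletion is appropriate.

Go ahead with 100 µg every other day for two weeks, beginning two days before challenge, then weekly, adjusting to measured depletion. Within each antibody condition, subtract mean log burden in vaccinated mice from that in controls. The fall in this difference under depletion is the CD8 contribution.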